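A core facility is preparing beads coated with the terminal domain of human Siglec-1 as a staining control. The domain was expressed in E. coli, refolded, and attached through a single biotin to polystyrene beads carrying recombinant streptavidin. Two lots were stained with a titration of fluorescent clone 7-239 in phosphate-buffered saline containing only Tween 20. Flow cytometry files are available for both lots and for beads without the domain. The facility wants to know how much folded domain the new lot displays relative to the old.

Nothing on these beads or in their buffer carries sialic acid. The domain and streptavidin are unglycosylated, and there is no serum or membrane. To see why that settles the analysis, consider how the signal forms.

Let N be the number of folded domains per particle, a the fraction left accessible by neighboring ligands, and f the fraction of those occupied by antibody. With brightness k per antibody and background B, a simple model of the median is:

M = B + k × N × a × f

For two lots measured with the same conjugate and settings, k cancels:

(M_new − B) / (M_old − B) = (N_new / N_old) × (a_new / a_old) × (f_new / f_old)

On cells, the accessibility term can mislead. Surface sialic acids mask Siglec-1 from 7-239 despite its nanomolar binding, so neuraminidase raises a and brightens the cells without raising N. Comparisons across sialylation states then need a less affected clone, such as 7D2, to indicate abundance.

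These beads have no such ligands, so a equals one in both lots. At saturating antibody, f also approaches one, leaving the ordinary formula:

N_new / N_old = (M_new − B) / (M_old − B)

The existing 7-239 files are sufficient to apply it.

1. Gate single beads by scatter, since doublets inflate the signal.
2. Choose an antibody concentration at which both lots have plateaued.
3. Verify that both peaks lie within the detector's linear range.
4. Take B from the beads without the domain, stained at that same concentration.
5. Subtract B from each lot's median and divide new by old.
6. Repeat the calculation for any replicate stainings to estimate precision.

Report the quotient as the relative amount of folded domain displayed per bead.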